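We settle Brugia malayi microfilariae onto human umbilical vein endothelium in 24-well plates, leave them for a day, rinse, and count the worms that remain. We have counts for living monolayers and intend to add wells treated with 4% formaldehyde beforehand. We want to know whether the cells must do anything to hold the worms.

Counts reflect both cell activity and surface stickiness, so roughly, treated/live = activity factor × surface factor. The ratio isolates activity only when the surface factor is one. Fixation can raise binding tenfold or more, swamping any loss.

Instead, inactivate unfixed cells with titrated sodium azide for two hours at 37°C and wash five times. Verify inactivity and confluence then and at 24 hours. Binding equivalent to live wells means ongoing metabolism is unnecessary. Findings vary between laboratories, so check fixation's effect yourself, as a separate surface modification.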